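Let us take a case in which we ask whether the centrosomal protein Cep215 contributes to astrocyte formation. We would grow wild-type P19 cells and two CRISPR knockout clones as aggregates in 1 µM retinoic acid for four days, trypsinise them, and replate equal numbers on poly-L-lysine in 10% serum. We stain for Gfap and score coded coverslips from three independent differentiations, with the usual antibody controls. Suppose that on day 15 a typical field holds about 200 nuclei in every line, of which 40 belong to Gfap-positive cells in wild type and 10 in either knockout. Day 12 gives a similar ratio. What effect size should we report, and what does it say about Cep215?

We first turn the counts into proportions. In wild type, 40 of 200 cells are Gfap-positive, or 20%, compared with 10 of 200, or 5%, in each knockout.

Because Cep215 is centrosomal, we might wonder whether the knockouts simply divide more slowly, leaving fewer cells to stain or a culture too sparse to differentiate well. For that to explain the result, we would expect substantially fewer nuclei in the knockout fields. Yet we plated equal numbers and find about 200 nuclei per field in every line, so the densities are matched, and our measure is already a fraction of the cells present. The similar ratio on day 12 also gives no sign that the knockouts are catching up. Slower overall growth does not account for the gap.

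Agreement between two clones makes a clonal accident unlikely, and coded scoring protects the counts from our expectations. We calculate the percentage for each line in each differentiation and base our confidence intervals on those three independent experiments, showing the clones separately.

We should report a fall in Gfap-positive cells from 20% to 5% on day 15. That is a fourfold reduction, equivalent to a 75% relative decrease or 15 percentage points, with a similar ratio on day 12. Cep215 is needed for efficient formation of Gfap-positive astrocytes from retinoic acid-treated P19 cells, although some still form without it.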